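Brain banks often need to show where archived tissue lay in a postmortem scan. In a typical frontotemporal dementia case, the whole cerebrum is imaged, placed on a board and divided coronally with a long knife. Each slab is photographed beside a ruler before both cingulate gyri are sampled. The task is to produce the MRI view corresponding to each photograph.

These faces are cut from mobile tissue: the fissure widens or narrows, and the hemispheres apparently slip front to back. One smooth surface misses the resulting midline step.

Register each photograph twice, using a different hemisphere's 3D mask each time. End both fits by adjusting sparse control points in all three directions simultaneously. Depth shifts can approach 7 mm, so set bounds well above 3 mm. Combine the results as T = wT_left + (1 − w)T_right, grading w from one to zero across the midline. Because the evidence is visual, confirm cingulate placement against independent landmarks.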